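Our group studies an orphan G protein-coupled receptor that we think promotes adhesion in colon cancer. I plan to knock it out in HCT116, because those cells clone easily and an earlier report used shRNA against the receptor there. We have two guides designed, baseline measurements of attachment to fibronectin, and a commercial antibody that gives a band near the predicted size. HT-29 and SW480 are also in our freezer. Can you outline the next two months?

Spend the first week finding out whether HCT116 makes this receptor. The band could be another protein, and the shRNA phenotype could be off target. If the gene is silent, you would spend two months measuring ordinary differences between clones.

Pull the untreated controls from several unrelated RNA-seq studies for all three lines. In each sample, express the receptor as a share of the protein-coding total, multiplied by one million, and check that TBP, a modest housekeeping transcript, is well detected. If HCT116 keeps scoring under about one, believe that agreement over the single report and plan around a line that scores well.

Next, test your three stocks under adhesion assay conditions, since stocks vary and some scarce transcripts do function. Use intron-spanning qPCR with a known positive, a water blank and a reaction lacking reverse transcriptase. Calculate 2^−(Ct receptor − Ct TBP), treating about 0.03 or less with caution. Try the antibody on known positive and negative lysates.

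Begin editing only where expression is convincing. If no line qualifies, find another, or test whether overexpression increases adhesion relative to empty vector.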